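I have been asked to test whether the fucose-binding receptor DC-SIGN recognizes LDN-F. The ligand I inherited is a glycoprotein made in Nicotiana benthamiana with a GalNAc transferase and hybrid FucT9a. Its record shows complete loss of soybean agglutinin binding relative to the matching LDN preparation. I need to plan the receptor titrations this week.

FucT9a is the detail that stops me. In plants it makes limited LDN-F and substantial fucosylated terminal GlcNAc, which lacks GalNAc, escapes the lectin, and might bind my receptor. Schistosome FucTD or FucTE would also suppress lectin binding, but should give mostly LDN-F without that product.

Before titrating, I will release glycans with PNGase A and compare mass spectra before and after combined β-N-acetylglucosaminidase and β-N-acetylhexosaminidase digestion. Both products survive, with LDN-F 203 Da heavier. Their separate shares of the total digested glycan signal will tell me whether I need a cleaner ligand.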